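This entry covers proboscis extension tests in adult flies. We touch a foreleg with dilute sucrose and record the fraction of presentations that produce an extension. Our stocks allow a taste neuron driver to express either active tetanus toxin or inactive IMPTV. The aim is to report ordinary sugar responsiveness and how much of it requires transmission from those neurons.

1. Also raise background-matched flies carrying UAS-TNT and the driver's empty landing site, because you need animals expressing neither toxin.
2. Test all three genotypes together, so that hunger and handling are comparable.
3. Take ordinary responsiveness from the non-expressing flies. IMPTV can itself lower a response partway toward the silenced level, so its score may be an underestimate.
4. Report the gap between non-expressing and IMPTV flies, with a confidence interval, at each concentration. Impairment does not always occur, and its size cannot be borrowed from another assay.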